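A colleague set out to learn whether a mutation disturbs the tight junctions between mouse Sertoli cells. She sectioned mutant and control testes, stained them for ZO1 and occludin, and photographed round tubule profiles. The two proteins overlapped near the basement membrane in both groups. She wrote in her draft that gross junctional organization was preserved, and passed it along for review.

Her conclusion goes beyond her images, even with the word "gross." Sertoli junctions form a mesh parallel to the tubule wall. Cut edge-on, a badly fragmented mesh can still show overlapping basal ZO1 and occludin. For now, she should write only that the proteins remain basal. To judge organization, she should stain whole-mount tubules for ZO1, take confocal stacks through the near wall's junctional layer, and project them without the far wall. She can then distinguish continuous cell borders from fragments, provided that controls processed alongside show a connected network.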